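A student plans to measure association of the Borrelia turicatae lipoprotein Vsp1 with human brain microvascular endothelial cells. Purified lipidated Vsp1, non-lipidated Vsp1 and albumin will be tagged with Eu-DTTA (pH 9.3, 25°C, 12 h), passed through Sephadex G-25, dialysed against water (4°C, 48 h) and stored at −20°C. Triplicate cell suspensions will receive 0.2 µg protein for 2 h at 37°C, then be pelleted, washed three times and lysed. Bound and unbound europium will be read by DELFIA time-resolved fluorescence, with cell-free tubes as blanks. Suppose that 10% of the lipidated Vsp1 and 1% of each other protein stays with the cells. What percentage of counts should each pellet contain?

Let's start with what we actually count, which is europium. Its distribution matches the protein's only if it stays attached, so could free label be supplying much of the signal? If half the counts were free and stayed in solution, our 10% would read as 5%.

We would need a substantial purification failure to get there. Unreacted chelate is under 1 kDa, against roughly 20 kDa for Vsp1, so G-25 separates them well, and 48 hours of dialysis removes most of the remainder. The tag is covalently attached, and the chelate holds its metal well unless it meets acid or competing chelators. Frozen storage and two hours with cells should release little. Even 5% free label would only turn 10% into 9.5%.

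We might also wonder whether the lipidated protein sticks to plastic or pellets as aggregates. That would show up in the cell-free tubes, provided we use the matching protein, and we can subtract it.

So we expect about 10% of the counts in the lipidated Vsp1 pellet and about 1% in each of the other two, equivalent to 20 ng and 2 ng. We divide blank-corrected pellet counts by total counts, including supernatant and washes, which also cancels differences in labelling efficiency.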